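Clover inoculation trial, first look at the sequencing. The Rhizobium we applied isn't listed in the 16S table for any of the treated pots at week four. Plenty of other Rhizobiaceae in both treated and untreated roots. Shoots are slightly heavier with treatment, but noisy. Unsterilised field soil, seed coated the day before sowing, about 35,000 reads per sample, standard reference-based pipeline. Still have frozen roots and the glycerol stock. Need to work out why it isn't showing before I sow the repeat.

My best bet is that the strain is hidden among those other Rhizobiaceae, since short 16S reads rarely separate an inoculant from native clover rhizobia. I'll check three possibilities in order.

1. It may be listed under another name. I'll Sanger sequence 16S from the glycerol stock, trim it to my amplicon and search for exact matches among unfiltered sequence variants, rerunning with DADA2 if necessary. A match mainly in treated pots suggests establishment, while a match throughout means 16S can't settle it.

2. Native strains may have outcompeted it, or it may be too rare to detect. I'll check how many reads remain after removing plant organelles, then test nodules from the frozen roots by strain-specific qPCR, designed from the stock's genome and checked against untreated roots. Low occupancy would justify a higher dose.

3. It may have died on the seed. I'll coat a test batch and plate washes immediately and after 24 hours, aiming for at least several thousand live cells per seed. If counts collapse, I'll use a peat carrier and sow within hours.

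The noisy shoot weights prove nothing yet. For the repeat, I'll add pots, include inoculated and uninoculated plants in sterile substrate to confirm nodulation, and type about 20 nodules per pot. If no specific assay works, I'll use a marked derivative.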